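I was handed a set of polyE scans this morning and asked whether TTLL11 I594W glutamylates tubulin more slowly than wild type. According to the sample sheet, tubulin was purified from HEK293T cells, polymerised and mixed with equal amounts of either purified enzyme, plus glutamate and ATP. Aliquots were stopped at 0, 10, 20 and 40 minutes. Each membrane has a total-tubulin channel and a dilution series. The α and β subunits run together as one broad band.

Most people would draw one box around that broad band and plot its intensity against time. Before doing so, I should ask whether anything besides tubulin could contribute, since polyE recognises glutamate chains on other proteins too.

That becomes a problem when TTLL11 acts inside HEK293T cells and the lysate is blotted. An unidentified substrate then runs between α and β and stays modified by binding mutants such as I594W, flattering their activity. With those samples I would need to locate β by antibody and leave the middle band out.

My tubulin came from HEK293T cells, but it was purified before it met the enzyme, which was also purified. The other cellular substrate should not be in these tubes. One box is appropriate, and I have no reason to repeat the gels.

I will use the dilution series to confirm linear detection, divide polyE by total tubulin in each lane, and subtract the time-zero value. Then I will fit the early, linear part of each time course and report the I594W slope divided by the wild-type slope.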